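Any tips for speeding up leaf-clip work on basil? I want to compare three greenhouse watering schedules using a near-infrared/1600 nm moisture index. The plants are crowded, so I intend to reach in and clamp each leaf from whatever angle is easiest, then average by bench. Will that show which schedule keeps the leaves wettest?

Clamp the same face every time, and write down which. Durum wheat flag leaves read wetter from below on this sort of index, so your angle of reach could pass for a watering effect. Basil may behave differently, so first scan both faces of about 20 leaves each from your wettest and driest schedules, and compare the face gap with the schedule gap. Check PROSPECT-fitted equivalent water thickness too, as it is the fallback for mixed faces in durum. Then run your comparison on upper faces only, even where that slows you down.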